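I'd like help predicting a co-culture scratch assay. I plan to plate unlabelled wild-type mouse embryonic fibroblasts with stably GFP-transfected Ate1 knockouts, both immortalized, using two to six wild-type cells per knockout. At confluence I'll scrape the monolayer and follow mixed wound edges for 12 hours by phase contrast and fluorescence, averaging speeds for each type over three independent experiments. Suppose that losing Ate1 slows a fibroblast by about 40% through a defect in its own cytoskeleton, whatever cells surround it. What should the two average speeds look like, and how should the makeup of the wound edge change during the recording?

My first thought is that cells in a monolayer aren't independent walkers. Fast wild-type cells could push or drag the knockouts, and slow knockouts could obstruct the wild type, bringing the two averages together. To erase a 40% difference, though, neighbours would have to supply much of a knockout's movement. You've stipulated that the slowing holds whatever cells surround it, which excludes that rescue. Fibroblasts also form looser contacts than epithelial cells and can slip past each other, so with wild-type cells in the majority I wouldn't expect much obstruction.

Next I wonder about which cells get measured. If I tracked only those still at the front after 12 hours, I would select the fastest knockouts and understate the defect. That could matter once many have fallen behind, but choosing cells at the starting edge and following them throughout avoids it, and GFP keeps the stragglers identifiable.

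Could division change the edge independently of migration? Twelve hours is less than a typical cycle for these cells, so modest differences in growth rate should shift the proportions only slightly. Unequal growth before confluence could alter the starting mixture, so I would take my baseline from the first frame.

I therefore expect the knockouts to average about 60% of the wild-type speed. As a rough illustration, if wild-type cells advance at 20 micrometres per hour, knockouts should manage about 12, giving 240 versus 144 micrometres over the recording, provided the wound stays open. That lag of roughly 100 micrometres is a few cell widths and should be visible. The edge should begin with about 14 to 33% green cells, if the plating ratio holds, and become progressively richer in unlabelled wild-type cells as they overtake. Most knockouts should end up in the rows behind, still advancing, with a few remaining at the front.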